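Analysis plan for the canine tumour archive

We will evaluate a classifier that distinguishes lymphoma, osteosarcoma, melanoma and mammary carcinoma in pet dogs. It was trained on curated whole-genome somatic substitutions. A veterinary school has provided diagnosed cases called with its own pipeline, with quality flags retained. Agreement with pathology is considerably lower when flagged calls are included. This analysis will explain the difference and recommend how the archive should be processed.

A quick report would blame generally noisy calls and could underestimate severalfold what removing one artefact achieves. A false substitution that recurs in the same context can bias every dog's prediction in one direction, so we will test for that first.

We will freeze the model, set aside validation dogs, and score the remainder with and without flagged calls, averaging over any subsampling. Within each diagnosis, we will compare the 96-class spectra of flagged, passing and training mutations. Classes elevated across diagnoses will be examined for homopolymer context.

Each candidate will then be excluded singly, using flags and context to protect true mutations. The primary outcome is the accuracy gained by that exclusion divided by the accuracy gained by complete filtering. In validation dogs, we will compare the leading exclusion with an equally large exclusion of other flagged calls. Without a clear leader, we will exclude classes cumulatively.

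The expectation that one artefact explains most of the loss rests on limited human evidence and may fail in dogs. Final archive labels will use complete filtering.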